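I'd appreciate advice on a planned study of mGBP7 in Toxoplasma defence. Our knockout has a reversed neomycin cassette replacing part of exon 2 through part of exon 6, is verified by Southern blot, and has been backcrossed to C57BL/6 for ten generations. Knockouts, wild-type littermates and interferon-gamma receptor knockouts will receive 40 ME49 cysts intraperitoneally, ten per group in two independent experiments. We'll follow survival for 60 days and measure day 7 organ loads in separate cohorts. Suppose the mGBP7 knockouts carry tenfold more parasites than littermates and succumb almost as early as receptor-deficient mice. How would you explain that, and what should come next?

That result would indicate that mGBP7 is a major, non-redundant effector of interferon-gamma-dependent Toxoplasma control. Tenfold higher loads suggest that the mice die from failure to restrict parasites, plausibly through defective attack on the parasitophorous vacuole.

The alternative is that the cassette suppresses mGBP2, which lies in the same chromosome 3 cluster. Neither backcrossing nor the Southern blot excludes that. However, your deletion lies within Gbp7 and leaves Gbp2 and its own promoter intact, so any effect would probably be partial. Even complete loss of mGBP2 would be expected to leave considerably more resistance than loss of the interferon-gamma receptor. Reduced mGBP2 is therefore a poor explanation for so severe a phenotype.

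Next, measure parasite replication and mGBP7 recruitment to vacuoles in interferon-gamma-stimulated cells, and restore mGBP7 in knockout cells to test rescue. Examining mGBP2 abundance and recruitment in those experiments will also show whether the two proteins cooperate. Loss of mGBP7 itself remains the best explanation for the susceptibility.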